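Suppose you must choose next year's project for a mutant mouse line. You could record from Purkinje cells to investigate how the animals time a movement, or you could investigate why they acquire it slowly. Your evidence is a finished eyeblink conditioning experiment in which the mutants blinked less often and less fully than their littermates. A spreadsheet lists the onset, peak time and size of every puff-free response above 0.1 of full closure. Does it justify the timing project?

Comparing average latencies could cost you that year. Stray eyelid twitches clear 0.1 too, and they weigh more heavily in mice that produce few learned blinks, imitating faulty onset and peak timing. Before choosing, graph size against latency and see whether the oddly timed events are mostly tiny. Base your decision on mixed models of onset and peak that include each trial's amplitude alongside genotype and session, with sessions nested within mice. A gap that persists among large, similarly sized blinks supports the project. One that disappears may reflect weak learning, though adjustment can also conceal a combined defect.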